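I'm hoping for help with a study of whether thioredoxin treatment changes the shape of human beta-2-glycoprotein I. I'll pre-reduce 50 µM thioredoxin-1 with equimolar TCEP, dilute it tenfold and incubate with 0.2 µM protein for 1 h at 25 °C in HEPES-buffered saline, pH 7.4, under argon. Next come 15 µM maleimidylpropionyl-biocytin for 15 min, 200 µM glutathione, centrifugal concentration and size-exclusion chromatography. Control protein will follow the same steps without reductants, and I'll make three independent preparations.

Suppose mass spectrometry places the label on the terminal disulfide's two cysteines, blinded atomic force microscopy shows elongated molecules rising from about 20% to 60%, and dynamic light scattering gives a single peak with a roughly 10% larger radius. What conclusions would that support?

Those results would support the conclusion that thioredoxin treatment reduces the terminal disulfide in domain V, Cys288–Cys326, and that the reduced, labelled protein shifts towards a more open, elongated shape.

Mass spectrometry identifies the bond that opened. Blinded microscopy shows a roughly threefold rise in elongated molecules, and light scattering shows expansion in solution too, so the change is not just an effect of adsorption to the imaging surface. A radius increase of about 10% is reasonable when only part of the population changes shape. Agreement across your three preparations would make the case convincing.

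Could the elongated molecules simply be denatured? That would require substantial loss of domain structure, which is unlikely here. The protein has eleven disulfides, and labelling confined to one pair of cysteines indicates that the other ten still brace its domains. The conditions are mild, at pH 7.4 and 25 °C with micromolar reagents, and the control undergoes the same concentration and chromatography. Two small labels at one end of a roughly 50 kDa protein could affect the local loop, but could hardly unfold its five domains. The modest radius change and single peak also fit a rearranged, soluble protein.

You could report that opening and capping the terminal disulfide shifts beta-2-glycoprotein I from a mostly compact population to a mostly elongated one, from about 20% to 60% elongated under these conditions.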